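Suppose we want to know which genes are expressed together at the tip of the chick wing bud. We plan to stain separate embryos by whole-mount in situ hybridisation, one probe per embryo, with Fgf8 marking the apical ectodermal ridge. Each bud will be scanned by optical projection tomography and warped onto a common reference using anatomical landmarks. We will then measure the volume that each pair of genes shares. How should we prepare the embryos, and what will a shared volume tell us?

The choice that matters most comes at the bench, when you decide how to detect Fgf8. You will be tempted to develop NBT/BCIP until the ridge is deep purple. But in stage 22 wing buds, that dark signal maps into the mesenchyme and overlaps Shh. Fgf8 is confined to the ridge epithelium, so the map has put it in a tissue that does not express it.

Why? Dark stain can block the autofluorescence that records anatomy, and the ridge supplies landmarks for the warp. Losing its outline is one possible explanation. The signal might also be wider than the ridge to begin with, or the mapping too coarse, so a visible outline is no guarantee.

Here is what you do. First, fix without glutaraldehyde, to keep background fluorescence low, and set aside embryos of the same stage for sectioning.

Second, hybridise with your DIG-labelled Fgf8 probe and detect it with a peroxidase-linked anti-DIG antibody and an Alexa Fluor 568 tyramide kit. Follow the kit instructions, with larger volumes for whole embryos. Broad domains can stay in moderate NBT/BCIP wherever a small boundary error would leave your answer unchanged.

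Third, scan and warp. Tyramide maps at stage 24 hold Fgf8 more tightly to the ridge, with markedly less overlap with Tbx3, though stage may account for some of that gain.

Fourth, list every overlap involving thin or touching layers. Even with tyramide, warped data cannot reliably tell those layers apart.

Fifth, hybridise sections for each pair on your list. You cannot simply throw these overlaps away, because some are real. Wnt5a does share the ridge with Fgf8, and maps can even miss part of its expression there.

So use the map to find candidates, and report shared expression at the ridge when sections put both genes in the same part of the same layer.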